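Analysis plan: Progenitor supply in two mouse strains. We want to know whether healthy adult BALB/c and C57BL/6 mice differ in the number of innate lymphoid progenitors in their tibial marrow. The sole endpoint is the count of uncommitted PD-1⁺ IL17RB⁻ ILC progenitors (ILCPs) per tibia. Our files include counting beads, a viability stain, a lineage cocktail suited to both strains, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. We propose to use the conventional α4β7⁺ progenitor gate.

We will use the α4β7⁺ gate as proposed. It causes undercounting when the target is the late ILC2-committed precursor, because α4β7 drops with the arrival of IL17RB. That stage keeps IL18Rα, which is lost only after ST2 appears, and would be identified as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ at any α4β7 level. Our endpoint consists entirely of cells that have not gained IL17RB. They are still α4β7-high, so the conventional gate suits them.

From live singlets, we will select Lin⁻ CD127⁺ CD135⁻ α4β7⁺ events, retain those that are ST2⁻ IL18Rα⁺, and count the PD-1⁺ IL17RB⁻ fraction. Fluorescence-minus-one controls will define the boundaries.

The number of ILCPs in each tube will be calculated as ILCP events divided by bead events, multiplied by the number of beads added. Dividing by the fraction of the tibial suspension stained gives the number per bone. We will treat each mouse as one replicate and report the difference between strains with its confidence interval. Our conclusions will apply to ILCPs only.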